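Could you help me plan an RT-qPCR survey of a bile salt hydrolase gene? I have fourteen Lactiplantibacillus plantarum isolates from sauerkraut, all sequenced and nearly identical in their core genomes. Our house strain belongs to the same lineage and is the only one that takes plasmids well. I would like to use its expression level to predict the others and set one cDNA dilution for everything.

Only your house strain takes plasmids well, which suggests it may lack a restriction-modification system its relatives carry. Their promoters could then be methylated differently despite matching sequences. Group B Streptococcus shows the risk. Around nine in ten CC17 isolates have SagCOH1II, a transformation barrier whose methylation boosts nanR, while the convenient strain BM110 lacks it and is atypically low.

First, compare intact restriction-modification genes across all fifteen strains. Where they differ, digest genomic DNA with an enzyme blocked by the relevant methylation, expecting only carriers to be protected. Then look for the motif immediately upstream of your gene.

Before fixing dilutions, titrate cDNA from a carrier and a noncarrier. At full efficiency, each doubling of expression lowers Cq by one cycle. Keep both controls in each run and analyze normalized values by carriage, using isolates as replicates.

The nanR effect cannot tell you whether your gene will rise, fall or stay unchanged. If all your strains share the same active systems, this particular concern disappears.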